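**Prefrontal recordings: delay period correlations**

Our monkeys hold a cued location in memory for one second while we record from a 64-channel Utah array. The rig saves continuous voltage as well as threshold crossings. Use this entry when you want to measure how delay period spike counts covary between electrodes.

1. High-pass at 300 Hz and subtract the median across live channels, removing array-wide signal.
2. Whiten using W = (C + εI)^(−1/2), with channel covariance C and small ε. Leftover shared background can otherwise cause joint crossings that look normal but inflate correlations.
3. Mark whitened events beyond 3σ and recompute C from the step 1 voltages without them, because C should describe background.
4. Apply the updated W throughout, then detect from −6σ, so thresholds act on decorrelated background.
5. Check that coincidences within ±0.5 ms approach rate × 1 ms and rates hold, because validation remains limited.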